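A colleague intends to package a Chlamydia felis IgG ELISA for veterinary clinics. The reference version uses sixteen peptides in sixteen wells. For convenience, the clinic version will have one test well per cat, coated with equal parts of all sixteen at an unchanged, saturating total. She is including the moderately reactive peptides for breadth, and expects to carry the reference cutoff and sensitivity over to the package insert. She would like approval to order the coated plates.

The reference sensitivity cannot be assumed for this kit. A serum's signal on a mixed coating is commonly lower than on its best single peptide, so some cats detected by the reference assay are likely to be missed. Adding moderate peptides for breadth can reduce the number detected.

The main revision is to build the well from the most reactive peptides. It also needs a fresh cutoff from negative cats, since a mixture's threshold can exceed the individual ones.

Findings on mixed coatings vary by laboratory, so she should test a prototype against the reference wells. About 15 positive sera, including weak ones and those recognizing only one peptide, should be run with negatives, using identical detection and matched specificity. She should count the missed cats and keep a moderate peptide only if it brings a net gain. Excessive losses call for fewer or stronger peptides. A passing prototype then needs confirmation on independent sera, which will supply the insert's figure.

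Approve a pilot batch of the strong mixture, and hold the production order.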